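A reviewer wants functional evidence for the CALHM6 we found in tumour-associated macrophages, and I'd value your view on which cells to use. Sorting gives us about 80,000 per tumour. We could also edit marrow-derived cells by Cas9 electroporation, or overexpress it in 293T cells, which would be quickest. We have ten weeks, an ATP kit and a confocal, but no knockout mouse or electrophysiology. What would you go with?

I'd use Cas9-edited marrow-derived macrophages, and save the sorted cells for linking the result to the tumour. Marrow gives you millions of cells and a loss-of-function control in the right lineage. I'd skip 293T cells as the main experiment, because CALHM6 tends to remain intracellular and a negative ATP result would mean little.

1. In weeks 1 and 2, establish induction. Differentiate marrow in about 20 ng/ml M-CSF for seven days, then compare overnight interferon gamma (20 ng/ml), with or without LPS (10 to 100 ng/ml), against tumour-conditioned medium by qPCR. Order guides now.

2. In weeks 3 and 4, electroporate Cas9 ribonucleoproteins, using two independent guides separately and a non-targeting control. Aim for over 80% disruption by sequencing, and check protein loss in induced cells, which also validates your antibody.

3. In weeks 5 to 8, test cells from at least three or four mice. Avoid the brief calcium removal used for CALHM1, which gives no detectable CALHM6-dependent release, probably because the protein must first reach the surface. Instead, plate 150,000 resting cells per well in 48-well plates and let ATP accumulate for about three hours in normal calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 throughout to limit breakdown. Pilot a time course, as the best timing is uncertain. Use nanomolar standards, inhibitor-only controls and parallel LDH measurements to exclude lysis. Add solutions gently, since pipetting alone releases ATP. As the opening trigger is uncertain, also run an NK cell co-culture and measure NK interferon gamma. CALHM6 gathers at macrophage contacts with NK cells, but soluble cytokines may mask its contribution in culture, so sample early and treat a negative as inconclusive. Prime these macrophages with poly(I:C) or LPS, so added interferon doesn't contaminate the readout.

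4. Alongside this, use sorted cells for qPCR and confocal localisation. About 10,000 to 20,000 per small imaging well is enough, and staining tumour sections can show whether CALHM6 faces neighbouring lymphocytes. Validate staining on edited cells first, since commercial antibodies often fail here.

That leaves two weeks for repeats and writing. If editing is poor by week 4, switch to two independent siRNAs. Should ATP be unchanged but the co-culture differ, you still have functional evidence. Describe either result as a CALHM6-dependent macrophage response, since these experiments won't prove that ATP passes through the channel itself.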